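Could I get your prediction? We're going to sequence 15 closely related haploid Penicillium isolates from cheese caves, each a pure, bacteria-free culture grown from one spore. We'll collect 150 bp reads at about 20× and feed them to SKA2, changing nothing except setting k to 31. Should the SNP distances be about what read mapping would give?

Rind bacteria are the obvious concern with cheese moulds, but your pure cultures remove it.

I'm more interested in the pass-or-fail rule between your data and your answer. Rules modelled on typical positives lose the real cases that don't fit the model. Water testers who insist that Legionella must need cysteine, for instance, reject true isolates that, for unknown reasons, grow sparsely without it.

SKA2 insists that a real k-mer appear five times. At your depth, read ends, quality filtering and chance will push many below that. In bacteria, this can cost most of the SNPs. I can't give a figure for your mould, but I suspect that your distances will fall well short of mapping, perhaps making separate cave populations look like one clone.

Before building, run `ska cov` at k=31, including your thinnest datasets, and look over the fit. Supply the cutoff to `ska build` through `--min-count`. For bacteria at 20× it is about 3, and restores recall to roughly 90%. Then map a few pairs, whose distances should agree better with the tuned run than with the default.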